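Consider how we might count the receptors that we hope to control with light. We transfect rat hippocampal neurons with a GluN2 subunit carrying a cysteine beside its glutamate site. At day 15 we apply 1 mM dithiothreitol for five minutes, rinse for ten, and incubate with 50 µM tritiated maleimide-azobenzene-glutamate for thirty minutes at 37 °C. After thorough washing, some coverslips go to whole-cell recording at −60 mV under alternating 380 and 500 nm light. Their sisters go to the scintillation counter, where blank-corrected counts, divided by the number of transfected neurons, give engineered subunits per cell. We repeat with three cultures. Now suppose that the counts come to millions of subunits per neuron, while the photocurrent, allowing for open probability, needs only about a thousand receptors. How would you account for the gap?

Counting sites by bound radioactivity was developed for selective, high-affinity ligands, and counting by maleimide incorporation for purified proteins. Both rely on nearly all retained label sitting on the target, either because the rest washes away or because nothing else is there to react. A neuronal culture treated with a covalent thiol reagent has neither property.

Cell surfaces carry many native thiols, and dithiothreitol creates more by reducing disulfides. At 50 µM for thirty minutes, maleimide will react with most that are accessible. The glutamate group may favour attachment near its binding site, but does not prevent attachment elsewhere, and washing cannot remove covalent label. Roughly, a cell offers millions of surface thiols or more, against thousands to tens of thousands of engineered subunits. Moreover, the counter sees every untransfected neuron and glial cell, while the denominator includes only transfected neurons, typically a few percent of the culture. A counting blank corrects none of this.

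Could native labelling also corrupt the photocurrent? That would require the tethered glutamate to land at the right distance and orientation from a binding site, which very few native cysteines would allow. The current can thus be specific even though the chemistry is not, as recording from labelled, untransfected neurons would confirm. Having two GluN2 subunits per receptor, incomplete photoswitching and poorly clamped dendrites might together contribute severalfold, but hardly a thousandfold.

The gap is therefore mostly label on other proteins and other cells, and is no evidence for a vast pool of silent receptors. Identically treated cultures expressing the subunit without the added cysteine should give almost the same counts, with a difference probably too small to measure by subtraction. A chemical count requires isolating the tagged subunit by immunoprecipitation and gel separation, pooling cultures for enough signal. Meanwhile, about a thousand remains the better estimate of functional, light-controlled receptors.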